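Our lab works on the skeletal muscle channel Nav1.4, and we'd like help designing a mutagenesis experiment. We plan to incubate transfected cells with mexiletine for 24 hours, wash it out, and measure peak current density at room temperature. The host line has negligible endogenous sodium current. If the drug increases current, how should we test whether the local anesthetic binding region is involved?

Contamination by native channels is the obvious concern, and your host line removes it.

The harder issue is that the available map of this region was drawn from rapid inhibition, while your endpoint takes a day. A drug can depend on separate side chains for separate effects, so such a map may point you to a dispensable one.

It would send you to the conserved phenylalanine. In cardiac Nav1.5, that residue, F1760, dominates acute block, yet mexiletine still enhances F1760A current, probably by binding another way during trafficking. If Nav1.4 behaves similarly, its phenylalanine mutant would wrongly seem to exclude the region.

In Nav1.5 it is Y1767A that removes the enhancement, so I would first change the corresponding Nav1.4 tyrosine to alanine. This is a suspicion that your channel must settle. Establish that wild type responds, locate both residues by alignment, and check their orientations in available structures. Make the phenylalanine mutant second. Split each transfection between vehicle and drug, starting at 100 µM, and confirm full availability at your holding potential. If the pattern transfers, the treated-to-vehicle ratio should fall to about one in the tyrosine mutant and stay above one in the other.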